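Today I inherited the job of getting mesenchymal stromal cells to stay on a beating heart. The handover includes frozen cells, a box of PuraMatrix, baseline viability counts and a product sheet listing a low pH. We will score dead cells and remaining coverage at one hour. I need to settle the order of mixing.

My instinct is to correct the pH first, but NaOH would give me lumps and more dead cells. Could I sonicate the lumps away? That would fix survival while leaving a coat that passes a tilt test and still comes off the heart within the hour.

So I'll add no base. At the operating table, I'll combine peptide in 10% sucrose with equal parts cell suspension in Hanks' balanced salt solution, aiming for 0.8–1.0% final peptide. An hour at pH 4–5 should be tolerable. I'll confirm that against saline, and judge adhesion on the beating heart itself.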